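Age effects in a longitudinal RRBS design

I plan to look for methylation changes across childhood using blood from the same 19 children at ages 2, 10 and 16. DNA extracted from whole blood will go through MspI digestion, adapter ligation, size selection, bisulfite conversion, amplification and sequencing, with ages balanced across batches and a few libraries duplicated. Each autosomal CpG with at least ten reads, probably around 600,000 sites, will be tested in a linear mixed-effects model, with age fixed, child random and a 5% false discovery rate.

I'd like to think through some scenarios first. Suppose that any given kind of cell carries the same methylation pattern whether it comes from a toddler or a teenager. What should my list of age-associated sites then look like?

At each CpG, RRBS reports the fraction of sampled DNA molecules that resisted conversion. In whole blood, this is an average over white cell types, weighted by their abundance. It can therefore move when the mixture changes, even if every cell type keeps its pattern exactly.

The mixture changes substantially during childhood. Roughly, lymphocytes fall from 55–60% of white cells at age 2 to 30–35% at 16, while neutrophils rise from about a third to 55–60%. Memory lymphocytes also gain on naive ones. A CpG that is 90% methylated in lymphocytes and 10% methylated in myeloid cells would lose about 20 percentage points from a 25-point shift between those lineages. Even a site with a 40-point lineage difference would move by about 10 points.

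Read sampling could hide some of this. At ten reads, an intermediate methylation value has a standard error near 16 points, giving roughly 5 points for an age contrast averaged over 19 children, or 3 points at thirty reads. Weak effects will be missed, and many CpG islands are unmethylated in all lineages, but well-covered, strongly lineage-specific sites should emerge. The random effect for child cannot remove a shift that the children share, and false discovery control will not exclude it, because these are real differences in whole-blood DNA.

The list should therefore be substantial despite no change within any cell type, plausibly hundreds to thousands of sites depending on coverage. Sites unmethylated in neutrophils should lose methylation with age, while those unmethylated in lymphocytes should gain it, with enrichment near immune genes and the larger step between 2 and 10. Identifying changes within cells requires including cell proportions from blood counts or methylation deconvolution in the model or, more convincingly given how closely composition tracks age, profiling sorted populations.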